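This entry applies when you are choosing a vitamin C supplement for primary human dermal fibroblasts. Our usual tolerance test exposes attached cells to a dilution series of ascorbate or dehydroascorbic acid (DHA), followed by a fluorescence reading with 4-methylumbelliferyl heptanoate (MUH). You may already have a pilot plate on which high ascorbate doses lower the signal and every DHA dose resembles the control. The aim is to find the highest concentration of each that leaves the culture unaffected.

Confirm the apparently harmless DHA doses with sulforhodamine B (SRB) and cell counts. In glioblastoma cells, MUH can stay nearly level while DHA lowers cell number and reduces protein by up to half, although the methods agree for ascorbate. That evidence is limited, and fibroblasts may behave differently.

1. Seed separate 24- and 48-hour plates, including untreated wells, blanks and counting wells, because fixation ends the culture and effects may become clearer later. Keep controls within both assays' linear ranges so that saturation cannot hide a loss.
2. Image the counting wells from before dosing onward to obtain a direct record of growth.
3. Wash assay wells with PBS and add 100 µg/mL MUH in medium without serum or phenol red, which can interfere. Incubate at 37 °C for up to an hour and read at 355 nm excitation and 460 nm emission. This measures esterase activity, which may vary per cell.
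4. Immediately wash those wells twice with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C, so that both assays describe the same cells. Rinse four times with water and dry.
5. Stain protein with 0.4% SRB in 1% acetic acid for 10–30 minutes. Rinse with 1% acetic acid to remove free dye.
6. Dry, dissolve in 10 mM Tris base, and read at 520 nm, subtracting 620 nm to correct for background.
7. Calculate 100 × (treated − blank) / (untreated − blank) to put both assays on one scale, and record both at every dose.
8. Reject doses that lower SRB and counts, however steady MUH looks. Use a dead-cell stain before calling them lethal, since slower growth also leaves fewer cells.

You may return to MUH alone once it matches counts for that compound, dose range and cell type.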